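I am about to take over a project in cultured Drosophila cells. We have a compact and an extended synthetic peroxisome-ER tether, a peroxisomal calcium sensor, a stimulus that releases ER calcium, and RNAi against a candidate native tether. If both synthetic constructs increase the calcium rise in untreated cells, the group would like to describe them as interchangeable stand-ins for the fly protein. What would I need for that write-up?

Two things known from human HeLa cells give me pause. Changing a linker can shift both tether targeting and peroxisome position, on qualitative evidence. And a tether that increases uptake in normal cells can give no detectable rescue once native ACBD5 is depleted. In fly cells these are risks to test, and I can't assume the extended version will win.

I'll begin with pictures of each construct against a peroxisome marker, with the sensor present, in cells of comparable total tether brightness. Matching targeting and position would make that confound unlikely. With a mismatch, my first attempt will be to compare cells with similar peroxisomal tether signal and position. Almost no overlap means new constructs.

Then I need to distinguish adding to a contact from replacing it. I'll cross both tethers and a non-bridging control with control and candidate RNAi, confirming that knockdown works and actually reduces the ER-release rise. The statistic I want is the tether-by-depletion interaction across independent transfections.

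I'll keep "interchangeable" out of the write-up unless both localize alike and restore that rise to a similar extent.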